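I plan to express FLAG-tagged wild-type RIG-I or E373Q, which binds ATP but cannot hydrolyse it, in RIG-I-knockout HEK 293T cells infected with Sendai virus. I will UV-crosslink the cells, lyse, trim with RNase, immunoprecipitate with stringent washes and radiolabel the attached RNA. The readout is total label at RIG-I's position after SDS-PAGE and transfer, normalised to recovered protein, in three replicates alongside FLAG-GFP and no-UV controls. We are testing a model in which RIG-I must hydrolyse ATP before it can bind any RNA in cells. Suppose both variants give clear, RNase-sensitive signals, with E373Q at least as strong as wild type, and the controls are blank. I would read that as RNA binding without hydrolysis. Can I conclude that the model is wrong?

The model makes an absolute prediction: RIG-I that cannot hydrolyse ATP should bind no RNA in cells. A clear E373Q signal would contradict it, unless hydrolysis came from elsewhere, binding happened outside the cell, or the label belonged to something else.

In ordinary cells, endogenous RIG-I might load onto RNA and recruit the mutant, but the knockout removes that route. Trace activity in the mutant is another possibility. However, E373Q is specified as unable to hydrolyse ATP, and rescuing the model this way would require an assumed residual activity to support at least wild-type levels of binding. Nothing in the proposed result points to that.

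Binding after lysis can mislead in native immunoprecipitation. Here the covalent link forms in intact cells, and RNA acquired later should be removed by stringent washing and denaturing electrophoresis. The blank no-UV control confirms this. That control and RNase sensitivity also exclude direct labelling of the protein. A contaminating RNA-binding protein brought down by the beads or antibody would appear with FLAG-GFP, while a specific partner would have to both survive the washes and migrate at RIG-I's position, which is a remote combination.

The comparison of signal strengths needs more thought. The mutant might stay on RNA longer, crosslink more efficiently, or alter interferon signalling and hence the amount of viral RNA. It might also bind mostly host RNA, which total label cannot distinguish from Sendai RNA. These possibilities would matter for a claim about equal affinity or normal recognition of the virus, but each still involves RNA binding without hydrolysis. Likewise, overexpression can favour weak interactions, but it cannot bypass a step that is supposed to be obligatory for any binding.

None of these concerns overturns the proposed reading. If the result holds across the three replicates, you can conclude that the model as stated is wrong, because RIG-I does not need to hydrolyse ATP in order to bind RNA in these cells. The experiment should go ahead as planned.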